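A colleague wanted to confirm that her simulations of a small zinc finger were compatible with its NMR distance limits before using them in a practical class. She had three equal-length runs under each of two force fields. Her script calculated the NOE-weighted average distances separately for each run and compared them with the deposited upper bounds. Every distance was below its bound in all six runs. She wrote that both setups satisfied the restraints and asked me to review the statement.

Scoring runs individually causes trouble when a proton pair is close in one run and beyond its limit in another. The experiment averages over many molecules and weights short distances heavily, so the combined ensemble may satisfy a bound that one run breaks. Separate scores then exaggerate the disagreement, and the distances must be combined before violations are calculated.

Here, however, no run breaks any bound. The combined distance, R = [mean(r^−p)]^(−1/p), always lies between the smallest and largest of the per-run distances r, whether the exponent p is 3 or 6. Since even the largest is under the limit, R must be too. Recalculating would return zero for every violation. There is also no cluster of large violations to trace back to a doubtful assignment.

Her conclusion is appropriately narrow. She says that both sets of simulations meet these upper bounds for this zinc finger, and she makes no claim that either force field is superior. I approved the statement as written, and she can use the trajectories in class.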